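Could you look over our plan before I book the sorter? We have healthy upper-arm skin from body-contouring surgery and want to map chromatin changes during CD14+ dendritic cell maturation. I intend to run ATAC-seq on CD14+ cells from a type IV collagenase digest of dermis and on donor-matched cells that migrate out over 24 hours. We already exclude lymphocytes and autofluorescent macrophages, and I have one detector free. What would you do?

Put CD1c on that detector and sort CD14+CD1c+ cells from both preparations. Include dim cells, judged against each preparation's fluorescence-minus-one control. Your autofluorescence exclusion leaves a CD1c− macrophage-like population in the digest. Those cells barely migrate, so your emigrants will be essentially the CD1c+ dendritic subset. With your present gate, macrophage-specific peaks would look like chromatin closing during maturation. Experience elsewhere is inconsistent, so before making libraries, digest a piece of dermis after migration and make sure the CD1c− cells are still there and scarce in your harvest.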